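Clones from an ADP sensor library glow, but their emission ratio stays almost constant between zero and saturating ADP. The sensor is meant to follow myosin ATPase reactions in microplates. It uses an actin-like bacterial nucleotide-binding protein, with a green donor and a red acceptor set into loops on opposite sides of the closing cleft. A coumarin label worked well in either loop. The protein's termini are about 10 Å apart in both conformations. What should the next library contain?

Suspect the insertions first. Success with coumarin does not show that the cleft can fold and close while carrying two fluorescent proteins. Relocate them to the termini of the intact scaffold. The constant 10 Å gap does not rule out a signal, because tethered fluorophores can change FRET by swivelling.

Fill the library with all pairings of native and circularly permuted donors and acceptors, as no dependable rule predicts the winners. Take full spectra with and without ADP, and pick clones showing repeatable seesaw changes in the two peaks, whichever rises. Refine both linkers independently at three, five and seven residues, then verify a reversible change in donor lifetime.

Before adding myosin, titrate ADP alone, ATP alone and ADP in the assay's ATP concentration. Fusion can strengthen ATP binding, and even tens of micromolar ATP may then erase the response. Calibrate in the reaction buffer.

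Both the steric and rotational explanations are unproven, and terminal fusion is only a first choice. Should it yield nothing, test exposed loops well clear of the cleft.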